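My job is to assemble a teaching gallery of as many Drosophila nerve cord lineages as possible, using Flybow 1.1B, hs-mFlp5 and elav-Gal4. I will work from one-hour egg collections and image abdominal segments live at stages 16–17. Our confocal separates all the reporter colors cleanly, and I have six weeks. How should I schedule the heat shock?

Color confusion is the obvious worry, but the confocal takes care of that. What concerns me is using a brief trigger on progenitors that emerge at different times. If cells respond only after emerging, an early trigger favors the early ones, and any offspring born before the response go unmarked.

Here recombination appears to happen in delaminated neuroblasts, often after their first division, rather than in the neuroectoderm. One very early shock would leave my gallery short of about a fifth of the lineages.

I will prepare two cohorts and shock each once, starting with 28 minutes at 37°C. One gets its shock at stages 5–8, about 2.5–3.5 hours after laying, and the other at stage 11, about 6–7 hours. Early lineages must come from the first cohort, since they already have several progeny by stage 11. Even then, first-born cells such as aCC and pCC will be missing, so I will check clones against dye-labeled references and note the omissions in each caption.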